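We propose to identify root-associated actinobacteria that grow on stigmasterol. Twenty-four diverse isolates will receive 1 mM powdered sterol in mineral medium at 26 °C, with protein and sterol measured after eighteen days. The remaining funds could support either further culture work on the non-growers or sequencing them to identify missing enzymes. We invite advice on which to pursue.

**Review**

The proposal sorts a varied collection under a single formulation. Such screens tend to reject candidates whose requirements lie elsewhere, much as an alkaline buffer inherited from a standard RNA-making enzyme undersells its acid-preferring relatives. Powder could do likewise here, leaving the applicants to seek missing enzymes in strains that have them.

I favour the culture work. Although I can only suspect the problem for stigmasterol, growth on other steroids can require a particular carrier. This unexplained requirement varies by strain and steroid, and follows neither solubility nor growth on a different steroid. Retest each non-grower separately with 0.5–1.5% methyl-β-cyclodextrin and 0.05–0.5% tyloxapol, using tolerated levels and matched steroid-free and uninoculated controls. Budget for both, because either may succeed where the other fails.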